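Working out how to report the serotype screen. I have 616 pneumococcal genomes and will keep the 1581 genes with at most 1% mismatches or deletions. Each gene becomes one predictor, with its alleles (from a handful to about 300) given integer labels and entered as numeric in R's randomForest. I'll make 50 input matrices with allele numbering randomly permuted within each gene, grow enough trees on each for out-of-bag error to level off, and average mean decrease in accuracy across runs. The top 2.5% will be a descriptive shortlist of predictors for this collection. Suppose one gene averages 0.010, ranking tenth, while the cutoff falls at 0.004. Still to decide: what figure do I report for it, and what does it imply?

Mean decrease in accuracy is the loss of out-of-bag accuracy when a gene's values are shuffled among isolates, averaged over trees. On the unscaled measure, which I get with scale = FALSE, 0.010 corresponds to one percentage point. The top 2.5% of 1581 genes is about 40 genes.

Entering alleles as numbers makes the trees split on an order that has no biological meaning. Could that have put this gene in tenth place? In one matrix, alleles associated with the same serotype might happen to receive neighbouring labels, making the gene unusually easy to use. But the numbering is redrawn independently for every matrix, so no particular ordering is favoured across runs. What persists is which isolates share an allele, and that is the real information I want. Trees can also isolate alleles through successive splits, whatever their order.

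Averaging 50 runs cuts the noise from numbering about sevenfold. The gene sits 0.006 above the cutoff, so for that gap to be within roughly two standard errors, its standard deviation between runs would need to be about 0.02, twice its own mean. That is unlikely for an importance averaged over many trees. Neighbouring ranks may swap, and genes right at the cutoff may move in or out, but this gene's place on the shortlist should be secure.

I will report a mean decrease in accuracy of 0.010 across 50 allele renumberings, with the between-run spread, ranking tenth of 1581 against a cutoff of 0.004. Shuffling this gene costs about one percentage point of per-tree out-of-bag accuracy, two and a half times the cutoff value. It is among the most useful serotype predictors in these forests for this collection, whether through linkage to the capsule or shared lineage, and it belongs on the descriptive shortlist.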